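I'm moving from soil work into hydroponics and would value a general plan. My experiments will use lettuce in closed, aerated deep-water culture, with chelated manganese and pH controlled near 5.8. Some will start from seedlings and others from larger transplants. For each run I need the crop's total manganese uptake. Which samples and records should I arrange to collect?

Build the plan around whole-plant harvests. With lettuce in this kind of culture, expect about half the manganese you supply to be absent from both crop and solution, so that solution records alone give around twice the real uptake.

At harvest, divide a few plants into roots, stems, mature leaves and young leaves. Dry them at 80 °C to constant mass, weigh them, and have each part analyzed with a reference material. Add up dry mass times concentration and scale to the tank. For larger transplants, subtract the content of matching plants sampled on planting day.

Also record volumes and analyze the starting, refill and final solutions. Depletion is the initial amount plus everything added, pH adjuster included, minus what is left. If it matches the tissue total within about 10%, it can stand for uptake until the crop, stage or system changes. Otherwise, list the excess as unaccounted for.

The gap varies between systems from nothing to more than half, and why is an open question. For any run without tissue results, report depletion undiscounted, as a maximum.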